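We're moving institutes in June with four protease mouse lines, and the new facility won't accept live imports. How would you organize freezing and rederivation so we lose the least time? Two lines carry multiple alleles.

I'd freeze sperm from the two single-allele lines and embryos from the two multi-allele lines, then ship early so rederivation runs before you move. Sperm is cheap and quick, but recovery with wild-type eggs leaves every inherited allele heterozygous, and rebuilding combinations can cost six to nine months.

Call the new facility this week to book transfers and confirm its accepted freezing methods, health reports and embryo washing requirements. Start the animal protocol and transfer agreements too, since those often take longest. Ask whether it accepts chilled embryos or live mice rederived by an approved vendor, as either could save time.

Expand the complex lines now. For each, aim for 150 to 200 two-cell embryos by IVF, usually from 10 to 15 superovulated females, using parents carrying as many of the alleles as fertility allows. If females are scarce, use sperm from your best multi-allele males with whichever carrier females you have. Protease mutations can impair fertilization, so test early and use heterozygous males or ICSI if necessary.

Freeze 15 to 20 straws from two or three proven males, ideally three to six months old, for all four lines. Regenotype every donor, and test a thaw for fertilization or blastocyst development. Send the material in two separate dry shippers and leave a reserve behind.

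Aim to transfer by February or March if that is still possible, since it takes about three months to reach breeding age, including health screening. Transfer 40 to 60 embryos per line, with the complex lines first, and allow another three months for adult experimental cohorts. If slots are scarce, outsource the simple lines in parallel.

Keep two or three breeding pairs per line at the old institute until the rederived mice are genotyped and breeding. Finish ongoing cohorts there, and reestablish baselines with littermate controls afterward, because the new microbiota can shift inflammatory phenotypes.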